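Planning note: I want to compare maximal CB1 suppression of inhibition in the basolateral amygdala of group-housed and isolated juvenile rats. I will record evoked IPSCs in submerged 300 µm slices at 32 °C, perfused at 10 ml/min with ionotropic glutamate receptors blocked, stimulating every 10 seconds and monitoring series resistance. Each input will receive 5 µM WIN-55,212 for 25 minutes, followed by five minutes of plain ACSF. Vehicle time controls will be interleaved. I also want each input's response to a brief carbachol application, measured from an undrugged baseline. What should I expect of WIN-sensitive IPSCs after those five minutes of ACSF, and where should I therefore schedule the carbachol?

Five minutes at 10 ml/min gives me 50 ml of ACSF, enough to exchange the chamber many times. But clearing the bath does not clear the slice. WIN is very lipophilic, and over 25 minutes at 5 µM it will accumulate in membranes throughout 300 µm of tissue. That reservoir empties slowly and keeps supplying CB1 receptors, so recovery commonly remains incomplete after tens of minutes. I should expect WIN-sensitive IPSCs to stay at or near their maximal suppression, and any that have not plateaued may still be falling.

Carbachol applied then would have no undrugged baseline. Part of its effect comes from M1/M3-driven endocannabinoid release onto the same CB1 receptors, so WIN would occlude it, and a housing difference in CB1 suppression could masquerade as a muscarinic difference. Chasing with AM251 would restore amplitude but block that same pathway. Separate slices would lose the comparison within each input.

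Could carbachol given first spoil the WIN measurement? It is charged and water-soluble, so it clears readily, and the 2-AG it mobilizes is rapidly hydrolyzed. Brief exposure should cause little CB1 desensitization. Lasting muscarinic plasticity is possible, but I would see it as a failure to regain baseline. The longer recording invites rundown and access drift, which my time controls and series resistance monitoring already cover, provided the controls follow the same sequence.

WIN also sticks to tubing and the chamber, from which it could leach onto the next slice and compromise the baseline I am trying to protect.

The serious risk is residual WIN occluding the carbachol response, so I will record baseline, apply carbachol, wash, and give WIN last, once per slice. I will require a stable, recovered baseline before starting WIN, and clean the perfusion path with ethanol followed by thorough rinsing between slices.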